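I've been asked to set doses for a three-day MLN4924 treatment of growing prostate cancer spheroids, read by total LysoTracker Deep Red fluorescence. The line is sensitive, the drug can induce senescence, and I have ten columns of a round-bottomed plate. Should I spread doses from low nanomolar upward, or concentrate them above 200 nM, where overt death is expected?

I'll be comparing totals from objects of unequal size. When size contributes to a measurement, the smaller group reads lower even if the property of interest is unchanged. Estimates of how strongly brain activity propagates have this weakness in calcium imaging: an animal with fewer recorded neurons can score lower for that reason alone.

My equivalent of neuron count is viable tissue. Arrested spheroids fall behind controls before anything dies. If I assumed that senescence would hold the signal up until death, I'd place the decline severalfold too high and miss its upper half.

Could brighter cells compensate? That takes knowledge of this dye, and over three days they don't, since mean intensity rises only slightly. Deep Red occupies the living outer layers, and its total follows ATP downward. In a sensitive line I should expect the midpoint near 70 nM.

So I'll take the wide range: vehicle plus nine twofold steps from 4 nM to about 1 µM. I'll include a caspase probe with the drug, read about eight hours after adding 20 nM dye, and fit a descending viability curve, checked against ATP from the same wells.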